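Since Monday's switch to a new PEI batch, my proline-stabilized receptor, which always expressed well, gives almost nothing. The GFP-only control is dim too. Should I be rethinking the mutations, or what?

Leave the mutations alone. The dim GFP control points to poor transfection, and the new PEI is the obvious suspect.

Transfect GFP into one batch of cells with old and new PEI side by side, borrowing a working aliquot or using a commercial reagent if the old stock is gone. Hold DNA at about 1 µg per mL of culture, try PEI:DNA mass ratios of 1:1, 2:1, 3:1 and 4:1, and check fluorescence and viability at 48 hours. Batches differ, so you may just need a new ratio. Dim but healthy cells suggest poor delivery, while dying cells suggest too much PEI.

Meanwhile, check that it's the same product, since linear 25 kDa, branched and 40 kDa hydrochloride forms behave differently. If it was made from powder, remake it at 1 mg/mL, fully dissolved, adjusted to about pH 7 and then filtered. Linear 25 kDa PEI needs acid to dissolve readily, and filtering it while cloudy removes much of the reagent.

If only the new PEI still fails, replace the lot. If the trusted reagent also fails, thaw fresh cells and check the medium, DNA and mycoplasma status. Once GFP is bright, confirm receptor expression at small scale and freeze aliquots of the good PEI as a reference for future batches.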